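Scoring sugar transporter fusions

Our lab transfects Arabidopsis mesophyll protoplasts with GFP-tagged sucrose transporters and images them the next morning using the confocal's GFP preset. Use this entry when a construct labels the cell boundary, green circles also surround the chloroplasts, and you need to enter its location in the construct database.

1. Leave "envelope" unrecorded for now, because chloroplast autofluorescence can form green circles even though chlorophyll emits mainly red.
2. Image untransfected cells identically, since circles there expose background.
3. Compare green-channel lifetimes of the circle, cell boundary and chloroplast interior. This matters most because it identifies the emitter: GFP typically lasts 2–3 ns, and background usually less.
4. Without lifetime equipment, unmix against GFP and unlabeled chloroplasts, because their spectra differ.
5. Pursue envelope assignment only for circles matching GFP, since shape alone can add a false location.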